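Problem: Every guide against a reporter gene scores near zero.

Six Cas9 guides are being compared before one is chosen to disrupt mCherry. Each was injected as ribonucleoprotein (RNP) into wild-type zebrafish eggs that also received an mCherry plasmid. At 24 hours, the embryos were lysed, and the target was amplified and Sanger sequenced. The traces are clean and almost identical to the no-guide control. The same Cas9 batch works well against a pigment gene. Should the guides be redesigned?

Likely cause: Much of the plasmid appears to remain unedited in the cytoplasm, whereas cutting and repair occur mainly in nuclei. Whole-embryo lysis mixes both pools, so active guides can look dead. Washing embryos cannot remove DNA inside their cells.

Remedy: Retest the guides using isolated nuclei and twice your genomic RNP dose. Keep steps 2–4 ice-cold, centrifuging at 4°C.

1. Inject 10 pg of plasmid into the one-cell cytoplasm, then about 3 fmol of RNP into the yolk. Separate injections prevent cutting in the needle.
2. Dechorionate 20 embryos at 24 hours. Wash three times in 1 mL of buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6).
3. Homogenize with a micropestle in 20 µL of buffer. Spin at 10,000 × g for 8 minutes and save the supernatant.
4. Resuspend the pellet in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Repeat this step with the pellet.
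5. Bring the nuclei to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Incubate at 55°C for 2–3 hours, mixing occasionally, then at 95°C for 10 minutes.
6. Amplify about 600 bp with backbone-specific primers, using 3 µL per 30 µL PCR. Analyze traces with TIDE, since ICE can miss rare indels.

Verification: Evidence for this remedy is limited, so clone the pigment gene's target as a control. In the same nuclei, expect somewhat less editing of the plasmid than of the chromosome. Editing of the chromosome alone suggests cytoplasmic carryover or too little RNP. Sequence the saved supernatant to check enrichment. Compare guides at equal doses, lowering the dose if all saturate.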